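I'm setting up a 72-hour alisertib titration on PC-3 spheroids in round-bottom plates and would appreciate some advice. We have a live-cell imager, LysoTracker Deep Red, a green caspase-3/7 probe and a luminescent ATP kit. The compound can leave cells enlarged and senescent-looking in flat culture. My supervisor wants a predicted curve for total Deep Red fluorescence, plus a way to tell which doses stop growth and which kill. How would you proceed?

Predict a curve that falls with dose and lies close to the ATP curve. The appearance of your flat cultures might suggest a senescence peak, but in spheroids this dye marks the living outer layers. Arrest adds little brightness and leaves less tissue than in controls. The total can therefore halve at doses severalfold below those causing obvious death. Draw one descending sigmoid if arrest and killing overlap, or a modest drop followed by a larger one if they separate.

1. Seed so that spheroids stay under about 450 µm, since bigger ones develop apoptotic cores on their own. Measure ATP in spare wells on dosing day.
2. Add the caspase probe with the drug, and extend your dilutions well below the expected lethal range.
3. After treatment, add 20 nM Deep Red. Follow uptake and choose one reading time for all wells. Expect it to start levelling off at around eight hours.
4. Record caspase signal, total and mean Deep Red, area, and perimeter²/(4π × area). This index rises above one as spheroids disintegrate, which helps you avoid mistaking spreading debris for growth.
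5. Express totals relative to vehicle and place an EC50 halfway between the top and bottom of each phase.
6. Assay ATP in those same wells. The EC50 values should usually agree within twofold, but compare the full curves, since one readout can miss a phase.
7. Locate the dose where final ATP equals the dosing-day value. Provisionally call effects below it cytostatic and those above it cytotoxic. Small, intact spheroids with preserved brightness and little caspase support arrest, while dimming with caspase activation supports killing.

The evidence behind this is limited to a few drugs and prostate lines treated for two to four days. Repeat the ATP check if you lengthen exposure, change the model or LysoTracker variant, or test a drug that acts on lysosomes.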